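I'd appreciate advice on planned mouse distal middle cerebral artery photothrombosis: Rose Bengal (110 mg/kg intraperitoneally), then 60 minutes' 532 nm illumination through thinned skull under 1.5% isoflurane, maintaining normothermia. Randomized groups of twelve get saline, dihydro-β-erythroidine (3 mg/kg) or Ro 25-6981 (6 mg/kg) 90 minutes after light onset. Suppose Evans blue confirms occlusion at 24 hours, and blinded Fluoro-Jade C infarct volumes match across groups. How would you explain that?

Equal infarcts mean the drugs added no detectable protection under these conditions. Confirmed occlusion, randomization and blinding make failed strokes or biased scoring unlikely, although twelve mice per group could miss a modest benefit.

What concerns me is the anaesthetic. Dihydro-β-erythroidine blocks α4β2 nicotinic receptors, and Ro 25-6981 blocks GluN2B-containing NMDA receptors. At 1.5%, isoflurane strongly inhibits the former, partly inhibits the latter and can itself reduce early ischaemic injury. Your saline mice therefore spend the first hour of their stroke with both targets already suppressed. Giving every group isoflurane does not cancel this out, because it may use up the very protection the drugs would provide. Normothermia only removes the contribution of cooling.

Would washout save the comparison? Most isoflurane will be gone by dosing, about 30 minutes after illumination ends, but it will have been present during the early glutamate release and spreading depolarizations that help set infarct size. The competing explanation is that a persistent occlusion leaves little tissue to rescue by 90 minutes, and these groups cannot separate the two.

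Masking by isoflurane is my leading suspicion, so I would not conclude that either drug is ineffective. Run all three treatments with both awake and anaesthetised induction, using a previously implanted, skull-fixed fibre. Smaller saline infarcts under isoflurane, together with drug benefit only in awake mice, would support masking.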